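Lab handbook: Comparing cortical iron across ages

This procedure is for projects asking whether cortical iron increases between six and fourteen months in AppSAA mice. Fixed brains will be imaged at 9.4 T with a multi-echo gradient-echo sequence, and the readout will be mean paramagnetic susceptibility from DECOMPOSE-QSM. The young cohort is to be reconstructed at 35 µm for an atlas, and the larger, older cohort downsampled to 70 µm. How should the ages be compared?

1. Crop the young cohort's k-space to 70 µm at a fixed field of view. Downsampling and reprocessing such cortex raises paramagnetic susceptibility and lowers diamagnetic magnitude, so unmatched voxels can imitate iron accumulation.
2. Repeat unwrapping, background removal, inversion and decomposition identically for both cohorts, because averaging finished maps omits these stages.
3. Compare both components in the same regions of the young brains at 35 and 70 µm, excluding vessels and artifacts. This measures the shift in unchanged tissue.
4. Test the age effect at 70 µm only, where the cohorts match.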